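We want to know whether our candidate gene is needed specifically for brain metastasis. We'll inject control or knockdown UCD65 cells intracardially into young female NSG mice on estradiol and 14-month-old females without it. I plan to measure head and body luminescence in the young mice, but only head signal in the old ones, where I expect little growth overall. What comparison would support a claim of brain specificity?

You need body measurements in both hosts. Despite its response to estradiol in young mice, UCD65 grows outside the brain in essentially all unsupplemented aged NSG mice, and within it in most. A knockdown can look brain-specific in young supplemented animals yet also reduce body disease in aged unsupplemented ones, a difference that could reflect either age or estrogen status.

Give the old mice humane endpoints for systemic burden, and compare knockdown with control separately for head and body within each host. Claim brain specificity only if the reduction is confined to the brain in both.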